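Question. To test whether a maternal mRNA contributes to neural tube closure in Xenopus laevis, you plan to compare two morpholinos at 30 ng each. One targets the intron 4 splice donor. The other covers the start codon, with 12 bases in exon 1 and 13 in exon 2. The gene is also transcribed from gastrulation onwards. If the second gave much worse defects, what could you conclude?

Model answer. The comparison assigns each reagent to a different step in a molecule's life. Yet a reagent aimed at the final form may also recognise an earlier one, and then both may be acting at the same step.

The second morpholino matches mature mRNA fully, but each half also matches zygotic pre-mRNA beside a splice site. Worse defects could therefore reflect a more complete loss of zygotic message, and a maternal role would be inferred where none need exist. The result alone would not establish one.

An intended translation blocker can be a splice blocker. A target inside an internal exon can cause skipping, and one across a junction can cause intron retention with only about 12 consecutive matches, presumably by hindering the splicing machinery. How often is unknown. I would run RT-PCR on DNase-treated RNA from 30 ng neurulae, from exon 1 to exons 2 and 3, alongside control-injected siblings and reactions lacking reverse transcriptase. I would sequence longer or shorter products and quantify the normal one against a reference transcript. Before claiming a maternal role, I would reproduce the severe defect with a non-overlapping translation blocker shown to leave splicing intact.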